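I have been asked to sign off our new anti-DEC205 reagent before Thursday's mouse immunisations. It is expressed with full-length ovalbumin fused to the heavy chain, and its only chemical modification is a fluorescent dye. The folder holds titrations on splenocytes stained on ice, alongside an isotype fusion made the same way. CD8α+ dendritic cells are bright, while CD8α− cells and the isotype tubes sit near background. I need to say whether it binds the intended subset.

Could the cargo be supplying any of this signal? That would worry me with a chemically coupled minimal T-cell epitope, which can bind dendritic cells by itself, even on ice, and leave staining that survives receptor blockade. An attached oligonucleotide can do likewise. Our antigen, though, is a whole protein fused genetically, and there is no oligonucleotide, so I have no reason to set up cargo competitions. I will compare median fluorescence with the isotype fusion in each subset at a subsaturating dose and report selective binding to CD8α+ cells.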